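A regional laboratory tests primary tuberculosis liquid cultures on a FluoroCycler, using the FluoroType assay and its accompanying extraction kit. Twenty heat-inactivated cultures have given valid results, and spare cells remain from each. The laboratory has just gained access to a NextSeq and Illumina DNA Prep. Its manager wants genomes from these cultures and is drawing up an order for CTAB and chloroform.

The extraction kit already on this bench is FluoroLyse, which can supply DNA for sequencing.

**1. Is CTAB necessary?**

It may not be. Alkaline lysis looks unsuitable because tagmentation requires double-stranded DNA, yet purified FluoroLyse extracts, like GenoLyse extracts, can yield good libraries. Enough usable DNA evidently persists or re-forms, though the mechanism is unsettled.

**2. What should the manager try?**

Wash the inactivated cells in saline, treat with DNase, lyse and centrifuge. Combine 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol. After an hour at −20°C, spin for ten minutes at 4°C. Rinse with 70% ethanol, dry, redissolve in 20 µL of water and purify with 20 µL of AMPure XP before library preparation.

**3. What would justify adopting it?**

Individual cultures, including sparse ones, should amplify a mycobacterial target of about 600 bp and give satisfactory libraries, mapping and depth. Supporting evidence is limited, and yield alone misleads: Xpert buffer can give plentiful DNA that fails both PCR and library preparation.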